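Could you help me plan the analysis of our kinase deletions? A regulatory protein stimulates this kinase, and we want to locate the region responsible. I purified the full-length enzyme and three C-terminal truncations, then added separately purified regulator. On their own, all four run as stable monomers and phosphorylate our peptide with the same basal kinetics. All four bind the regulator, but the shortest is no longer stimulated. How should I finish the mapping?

Rates from a mixing experiment reflect both the condition of the enzyme before its partner arrives and what the partner then does to it. They can mislead when an enzyme needs its partner as a chaperone. A truncation made alone may then be damaged before the assay starts, even though it still binds, and it has to be co-expressed with the partner to be judged fairly.

Your truncations, however, are stable monomers with normal basal kinetics. Each one, including the shortest, reaches a working state without the regulator. Mixing is therefore appropriate, and you can continue with the proteins you have.

1. Measure the concentration of each stock, and use equal kinase concentrations in the same buffer throughout.
2. Choose a time window in which product accumulates linearly, for both basal and stimulated reactions.
3. Titrate regulator into each construct until the rate plateaus. For the unresponsive construct, measure the dissociation constant and use enough regulator to saturate it, because weak binding could otherwise resemble a loss of activation.
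4. Run regulator alone, and a catalytically dead kinase with regulator, to exclude contaminating activity.
5. Calculate stimulation as the background-corrected rate with saturating regulator divided by the same construct's corrected basal rate. Repeat this with independent preparations.
6. Vary peptide at saturating ATP, with and without regulator, to learn whether stimulation changes the Michaelis constant, the maximal rate, or both.

If more regulator restores stimulation, the deleted segment mainly contributes affinity. If the shortest construct remains at its basal rate when saturated, the segment between its endpoint and that of the next longer construct is needed for stimulation, although basal catalysis does not require it. Further deletions within that interval will narrow the boundary. Report this as a conclusion about purified proteins, since the other deleted regions may still have roles in cells.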